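Is a receptor modelled alone really alone? I read that AlphaFold 3 can tuck a receptor's floppy tail into the cavity where signalling partners bind, probably propping it open as a partner would. The broader point is that a reference condition may furnish its own version of whatever I left out.

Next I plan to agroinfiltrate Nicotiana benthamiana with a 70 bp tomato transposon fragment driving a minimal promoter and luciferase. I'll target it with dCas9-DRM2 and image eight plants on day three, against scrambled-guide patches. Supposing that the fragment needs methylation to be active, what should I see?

I'd like to predict dark controls and bright targeted patches, but I'm adding a mark that the host also makes, and a baseline that already has it leaves little room for more. The leaf's enzymes stand in for DRM2 as the tail does for a partner, though the mechanisms are unrelated. They probably methylate some reporters, so both patches may glow alike, falsely suggesting independence.

The telling test is demethylation. I'll add dCas9-TET1, with dead TET1 and dCas9 alone, trying central and terminal guides separately. If the leaf is supplying a needed mark, only active TET1 should dim the patch. I'll check the editing by bisulfite sequencing and, if the baseline looks saturated, try adding methylation in budding yeast, which has none.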